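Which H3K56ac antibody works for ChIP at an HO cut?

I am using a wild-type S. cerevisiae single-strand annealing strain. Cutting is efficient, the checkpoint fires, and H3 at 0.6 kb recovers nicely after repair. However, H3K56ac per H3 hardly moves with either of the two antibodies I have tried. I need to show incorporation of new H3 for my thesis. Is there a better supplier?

Try 25 mM nicotinamide before buying another. Even a perfect antibody can give that result, because sirtuins apparently clear the mark almost as it arrives, and checkpoint firing does not ensure protection.

Keep the inhibitor in one of two matched cultures from before reassembly until sampling ends. Harvest frequently around product formation, since the gain disappears even in treated cells. Normalize each IP to input, divide H3K56ac by H3, and compare with the uninduced sample. Expect a passing peak with drug, without a comparable peak at an uncut locus.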